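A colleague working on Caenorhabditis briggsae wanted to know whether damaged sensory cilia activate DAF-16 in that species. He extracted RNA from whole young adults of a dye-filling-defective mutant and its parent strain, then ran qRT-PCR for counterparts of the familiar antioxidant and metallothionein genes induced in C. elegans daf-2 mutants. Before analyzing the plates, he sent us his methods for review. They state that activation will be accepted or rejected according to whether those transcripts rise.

Sensory mutants can depend on DAF-16 while its usual reporters stay flat. In young adult C. elegans daf-10 mutants, the DAF-16-like signature is mostly a fall in repressed targets, so his rule risks a false negative. Whether C. briggsae behaves similarly needs checking. He should profile genome-wide and run separate hypergeometric tests of raised and lowered genes against orthologs of induced and repressed DAF-16 targets. Lowered genes should stay in the analysis even if they have other regulators. He can attribute them to DAF-16 if the ciliary mutation's effect shrinks significantly in a daf-16 null background.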